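Read hastily, an expansion microscopy protocol seems to contain a blunder: it adds antibodies after an enzyme has chewed up their protein targets. But this second staining can make dim brain sections much brighter, possibly because some targets, or fragments of earlier antibodies, remain.

Mass spectrometry offers a companion puzzle. Tissue sheets dissolved with a collagen-cutting enzyme ought to show little collagen IV, yet it ranks among their leading signals, probably thanks to resistant end pieces. In each, the instrument needs much less than an intact molecule.

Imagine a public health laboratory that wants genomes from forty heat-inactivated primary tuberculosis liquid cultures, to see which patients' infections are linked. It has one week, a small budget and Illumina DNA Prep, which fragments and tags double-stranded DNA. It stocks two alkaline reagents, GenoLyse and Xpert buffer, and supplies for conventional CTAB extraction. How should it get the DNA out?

The quick options apparently destroy what is to be read, and such appearances often lead people to underestimate what can be recovered. Alkali, which unzips DNA, takes the enzymes' role here. Dismissing it would mean more than eight hours of CTAB work per batch, perhaps needlessly. No resistant fragment has been identified in this case, though, so only testing can pick the reagent.

GenoLyse can deliver sequence comparable to CTAB's, whereas Xpert buffer fails even when the measured DNA is plentiful. The laboratory should try GenoLyse on a few cultures, heating for ten minutes at 95°C, precipitating the cleared liquid with sodium acetate and ethanol, and purifying with an equal volume of AMPure XP beads. It should screen by amplifying about 600 bases of mycobacterial DNA, a test that Xpert extracts fail, and check the pilot's sequence before committing all forty.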